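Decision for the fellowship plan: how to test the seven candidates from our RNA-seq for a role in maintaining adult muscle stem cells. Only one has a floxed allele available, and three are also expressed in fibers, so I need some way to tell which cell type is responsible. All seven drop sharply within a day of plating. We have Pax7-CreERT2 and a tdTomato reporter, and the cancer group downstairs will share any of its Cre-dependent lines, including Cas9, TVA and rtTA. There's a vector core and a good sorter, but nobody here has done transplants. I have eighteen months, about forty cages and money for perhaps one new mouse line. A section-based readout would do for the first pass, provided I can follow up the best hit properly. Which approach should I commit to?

I'd commit to intravenous RCAS hairpins in uninjured Pax7-CreERT2;LSL-TVA;tdTomato mice, subject to a delivery pilot. TVA restricts entry to satellite cells, and you avoid both transplants and culture, where your genes switch off.

Spend the first five months breeding and piloting. Give five daily tamoxifen doses at about 75 mg/kg, wait a week, then inject concentrated RCAS-GFP by tail vein on three consecutive days. RCAS favors dividing cells, but repeated dosing can label enough satellite cells to score without touching the muscle. It doesn't work in every setup, so measure the labeled fraction and set a threshold, say 20% of tomato-positive cells (less if you can count more sections), with MyoD in under about 5% of labeled cells. Include TVA-negative mice for background, and EdU during dosing to check for bias toward dividing cells. Don't injure to boost uptake, since you'd then be studying regeneration.

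Screen in batches through month twelve, with two hairpins per gene, scrambled controls and about four mice per group. Score green single cells for Pax7 and MyoD at three and eight weeks, and verify knockdown in freshly sorted cells. More MyoD and more green fibers per green single cell indicate lost quiescence. Fusion can carry hairpins into fibers, so interpret late effects cautiously for the three shared genes.

The screen speaks only for labeled cells, so save the new line for a floxed allele of the best hit, ordering it as soon as one convinces you. If the existing allele covers it, use that.

Breed in Cre-dependent Cas9 in parallel. If RCAS misses your threshold, deliver guides with a muscle-tropic AAV, checking editing in both satellite cells and fibers. That also provides independent validation if the floxed mouse runs late.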